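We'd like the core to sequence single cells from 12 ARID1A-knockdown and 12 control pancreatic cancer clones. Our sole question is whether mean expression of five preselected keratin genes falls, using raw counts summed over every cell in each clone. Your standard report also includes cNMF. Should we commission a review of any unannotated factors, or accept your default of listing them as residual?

Our default does reject candidates for lacking a typical trait, and such rules can lose unusual true cases. Water testing misses some real Legionella isolates that way, because they grow without the cysteine that they supposedly require. In your clones, a factor marked residual could well be an axis of variability, with cells differing from one another. A claim about heterogeneity would need similarity and dispersion tests against shuffled data, plus independent support.

For that mislabelling to affect your answer, though, the factors would have to enter the calculation. Your sums come from raw counts, and calling a factor residual removes no cells or reads. Accept the default, and we will compare the five genes by ordinary pseudobulk analysis, with clones as replicates.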